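"Pure on a gel, so nothing is bound" would be the wrong reading of recombinant UDP-glucose dehydrogenase. The human enzyme leaves E. coli gripping an inhibitory metabolite, keeps it through gel filtration, and starts sluggishly until specially stripped.

My other reading concerned frog larvae moved to water without food. They can still produce feces, perhaps from swallowed debris, so their growth can't safely be assigned to yolk alone. Both times, something presumed gone may still be there.

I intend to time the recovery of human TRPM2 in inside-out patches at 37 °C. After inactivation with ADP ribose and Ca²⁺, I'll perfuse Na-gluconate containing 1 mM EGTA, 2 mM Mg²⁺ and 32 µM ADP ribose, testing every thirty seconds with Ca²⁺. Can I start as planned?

I am equating "none added" with "none available", which fails whenever traces are enough to act. The larvae's water may carry a residue, and my perfusate does: nanomolar Ca²⁺. The inactivated channel probably grips it as stubbornly as the enzyme grips its inhibitor. I'd see no recovery and wrongly record a one-way process.

I need low picomolar Ca²⁺, so I'll replace EGTA with 10 mM CDTA at pH 7.1. The Mg²⁺ must go because it competes for CDTA, and the ADP ribose because it stabilises the trapped state. I'll deliver both agonists together in a few 1–2 s pulses, and fit the plateau freely, since recovery will be partial.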